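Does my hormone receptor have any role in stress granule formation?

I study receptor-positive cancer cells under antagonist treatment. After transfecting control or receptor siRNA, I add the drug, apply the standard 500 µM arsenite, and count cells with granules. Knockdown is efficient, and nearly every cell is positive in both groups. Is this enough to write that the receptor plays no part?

Best answer: No, because a receptor that supports assembly could give exactly that result. With the androgen receptor, the knockdown effect vanishes above roughly 100 µM arsenite, probably because severe stress makes its help unnecessary. It shows near 20 µM, which induces nothing alone but triggers granules in cells sensitized by enzalutamide.

Find the equivalent condition in your control-siRNA cells. Pretreat for 24 hours with vehicle or antagonist (10 µM for enzalutamide), then test an hour of 0, 10, 20, 50 and 100 µM arsenite. You want the smallest dose that works with the drug while both single treatments remain at baseline. Aiming for a half-maximal response in vehicle overshoots, since the drug lowers the threshold.

Under that combination, score knockdown and control at 30, 60 and 75 minutes. If knockdown trails at the first two times and then catches up, report a delay, without calling the receptor essential.

This window rests on one prostate line and one siRNA, so let your controls set the timing and repeat with an independent siRNA.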